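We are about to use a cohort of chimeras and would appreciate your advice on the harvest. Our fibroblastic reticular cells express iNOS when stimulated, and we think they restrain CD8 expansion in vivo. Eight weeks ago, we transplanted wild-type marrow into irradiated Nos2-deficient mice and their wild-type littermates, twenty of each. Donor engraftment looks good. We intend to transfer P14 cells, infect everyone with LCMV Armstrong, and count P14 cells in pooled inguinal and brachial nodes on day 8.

The most important change is to keep some mice of each chimera type uninfected. You need them to establish whether infection makes their nodes trap lymphocytes. Nos2-deficient hosts can lose that response after irradiation despite having it when intact. Too few P14 cells would be recruited, and you might conclude that iNOS supports expansion when it actually restrains it.

1. **Complete the groups.** Include unirradiated deficient mice and littermates. In a future cohort, give deficient marrow to both hosts as well, so that deficient-into-deficient animals can show whether the phenotype withstands transplantation.
2. **Split each group.** Give everyone the same P14 dose, then randomize to virus or diluent. Never borrow another group's baseline.
3. **Harvest earlier.** Pilot around day 4. By day 8, many effectors have left the nodes, so use blood and spleen for that time point.
4. **Count more than P14 cells.** Always pool the same nodes, and obtain total cells, naive non-P14 bystanders, and P14 number and frequency.
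5. **Assess trapping first.** Take the ratio of infected to uninfected geometric means within each group, for totals and again for bystanders. Test the group-by-infection interaction on log counts. Look at its confidence interval, since a nonsignificant result with few mice does not demonstrate similarity.
6. **Then assess expansion.** If trapping is comparable and deficient hosts reproduce a P14 increase seen in intact deficient mice, you have support for a radioresistant suppressor. That could include residual leukocytes as well as your fibroblasts. Swelling alone does not guarantee that chimeras behave like intact animals.

If deficient hosts give a ratio around one while controls enlarge, neither low nor equal P14 counts resolve the stromal contribution, and frequencies will not help. Your options would be fibroblast-directed deletion without irradiation, or coculture of each stromal genotype with fixed T cell and dendritic cell inputs, which may exaggerate inhibition.

This warning rests on few animals, so treat the defect as something your cohort must test.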